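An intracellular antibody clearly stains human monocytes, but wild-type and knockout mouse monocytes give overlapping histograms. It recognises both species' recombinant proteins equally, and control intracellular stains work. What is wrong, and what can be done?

My best bet is that mouse monocytes contain too little of the protein to show above background. Abundance can differ severalfold between species, as with LRRK2 in macrophages. Equal recognition of recombinant proteins tells you nothing about endogenous abundance, or whether the epitope is accessible after fixation.

First, compare both genotypes with a fluorescence-minus-one control. If both sit well above it, background may be burying the signal. Block with anti-CD16/32 and 2 to 5% normal serum, including during permeabilisation, and titrate for the best wild-type to knockout ratio. If this is a mouse antibody with an anti-mouse secondary, switch to a direct conjugate, because the secondary also detects endogenous IgG.

If both sit near that control, suspect low expression or a masked epitope. For low expression, use PE or Alexa Fluor 647, stain overnight at 4°C, and try a known inducing stimulus. For a secreted protein, add brefeldin A for four to six hours. For masking, which can differ between species through binding partners or modifications, compare formaldehyde followed by saponin, 0.1% Triton X-100 or ice-cold 90% methanol. Your control stains only validate the protocol for their own epitopes. Methanol damages PE and APC, so add those afterwards.

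Also check the knockout design, since deleting one exon can leave a truncated protein that still binds the antibody.

The quickest way to separate these is a western blot of purified wild-type, knockout and human monocytes, ideally with an independent antibody. A faint or absent wild-type band points to low expression, a strong band missing from the knockout points to masking or background, and a shortened knockout band suggests residual protein. Cells transfected with the mouse gene, then fixed and stained as usual, will show whether the antibody can work in your protocol.

If the protein is scarce, changing clones may not help. Look for a BAC transgenic overexpressing the unmutated mouse protein from its own promoter (JAX 012466 for Lrrk2), and pilot it alongside wild types and knockouts. If only the transgenics separate, endogenous protein is below your detection limit. You can then measure in transgenics, subtracting the knockout median, but report this as overexpression, which may alter cell behaviour.

For native levels, use western blotting or RT-qPCR on sorted cells. If the protein is plentiful but the genotypes still overlap, try another knockout-validated clone. Confirm the human signal by knockout or knockdown too, because bright staining alone does not establish specificity.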